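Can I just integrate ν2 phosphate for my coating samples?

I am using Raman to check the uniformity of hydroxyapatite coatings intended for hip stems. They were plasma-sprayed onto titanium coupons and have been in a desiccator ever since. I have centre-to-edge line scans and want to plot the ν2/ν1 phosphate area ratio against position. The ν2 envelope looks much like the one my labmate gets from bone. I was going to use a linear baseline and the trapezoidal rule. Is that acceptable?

Yes, that will work. Your labmate has an extra problem because bone contains organic matrix, which scatters near 393 cm⁻¹ and overlaps the foot of ν2. In those spectra, the organic band should be fitted and omitted from the phosphate total. Your coupons went from the sprayer to a desiccator, so no tissue has grown on them and there is no collagen signal to remove. An extra Gaussian would only pick up noise or some real mineral signal.

Put your baseline ends in the quiet stretches around 370–378 and 495–505 cm⁻¹, apply the trapezoidal rule across 375–500 cm⁻¹, and divide by the baseline-corrected ν1 area. Use the same windows at every position.

I would plot the ν1 width on the same graph. Plasma spraying can leave poorly crystalline regions, and relative ν2 area grows as crystallinity drops, so a higher ratio at the edge need not mean that more apatite was deposited there.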